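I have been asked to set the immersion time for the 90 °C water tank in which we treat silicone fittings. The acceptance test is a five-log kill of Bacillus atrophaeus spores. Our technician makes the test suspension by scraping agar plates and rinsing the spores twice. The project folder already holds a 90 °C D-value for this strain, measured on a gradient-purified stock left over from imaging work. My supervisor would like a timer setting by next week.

Multiplying that D-value by five is tempting, but it describes spores much cleaner than ours. Lightly washed Bacillus spores can outlast purified ones in wet heat, especially when grown on plates, so my setting could be too short. Checking core water, calcium dipicolinate or germination would not help, since all three can match while resistance differs. With no established conversion factor, I need kill times for the twice-rinsed suspension itself.

1. I will write down how it is made, including the agar, rinses, and any sonication or preheating.

2. I will look under the microscope for debris, clumps, vegetative cells and germinated spores. Then I will pellet a sample at an OD600 of 50 and estimate supernatant protein at 280 nm. Roughly 0.3–0.8 mg/mL suggests crude material, 0.1–0.2 repeated washing, and below 0.01 gradient purity. This describes the stock but cannot predict its kill time.

3. Since both grades are used here, I will divide two independent harvests into rinsed and purified portions, matching counts, cold storage and preheating.

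4. I will heat them in tank water at 90 °C, plate timed samples and plot log10(N/N0), where N is the surviving count and N0 the starting count. I will read off where each curve reaches −5. Only if it is straight that far can I use D = −1/slope and time = 5D.

5. I will take the slowest relevant preparation and add the fittings' warm-up time and a margin for batch variation.

6. I will verify the setting with that preparation at the coldest spot in a full basket, loading enough spores to demonstrate five logs. Any change in cleanup will mean remeasuring.

The evidence comes from a few B. subtilis and B. cereus strains, mostly in dense suspensions. My paired portions will show whether B. atrophaeus behaves likewise.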